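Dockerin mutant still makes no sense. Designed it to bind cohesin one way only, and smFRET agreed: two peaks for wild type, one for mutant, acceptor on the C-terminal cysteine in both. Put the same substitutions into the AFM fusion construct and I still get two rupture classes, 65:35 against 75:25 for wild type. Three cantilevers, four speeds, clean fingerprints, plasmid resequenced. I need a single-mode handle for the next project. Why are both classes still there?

Most likely your mutant still binds both ways, and the acceptor helped remove the second FRET peak. Even a terminal dye has different surroundings in each orientation and can destabilize just one, making a weak mutation look like a knockout. Two wild-type peaks only show that both modes survive labeling. If your classes are the two modes, the substitutions shifted the odds just 1.6-fold, so check whether that even exceeds your scatter between cantilevers.

Alternatively, a single orientation can break by competing pathways, for instance with or without partial dockerin or X-module unfolding. The fusion partner could also change the orientation preference, calling for a longer linker. Or you may have two pulling geometries through an extra reactive cysteine, which strictly site-specific ybbR or sortase attachment fixes.

Start with the data you have. Compare wild-type FRET populations with your 75:25, since depletion of the targeted mode would point to the dye. Classify whole traces by contour length, extra increments and intermediates, because a strong complex can rupture low after a domain unfolds. Orientation fractions should stay constant across speeds, while a shifting ratio favors competing pathways.

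The most direct new experiment is to pull the mutant with and without acceptor at the equivalent position, alongside both forms of wild type, using one cohesin cantilever. If labeling depletes one class, the dye is implicated. If not, try smFRET on the AFM fusion to test the construct, and vary contact time, since brief contacts may reflect association rates rather than equilibrium. I'd also pull the complementary mutant, with the other face disabled, which should shift the ratio the opposite way even if both classes persist. Keep calcium at about 1 mM throughout, since partial occupancy changes dockerin stability.

Don't treat this handle as single-mode yet. If both orientations remain, try stronger substitutions and screen them by AFM in the unlabeled construct you'll use. If it is competing pathways, more orientation mutations won't help, but the mutant may serve provided the weaker class outlasts your target's unfolding, or you could try anchoring cohesin from its other end. If you just need one rupture population, switch to SdrG with its fibrinogen beta peptide, which holds to around 2 nN in its native pulling geometry.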